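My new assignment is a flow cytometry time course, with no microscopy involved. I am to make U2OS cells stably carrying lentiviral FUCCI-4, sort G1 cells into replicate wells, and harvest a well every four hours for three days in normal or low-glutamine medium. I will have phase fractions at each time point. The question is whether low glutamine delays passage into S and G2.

I will be inferring timing from how a cohort moves, so anything that slows the line or leaves part of the cohort behind will bend my curves. That is as true on a cytometer as on a microscope.

The easy route is to package both plasmids untouched. But stable H1-Maroon1 may slow U2OS proliferation, and Cdt1, SLBP and Geminin are enough for staging, so it goes. I'll open the mTurquoise2-SLBP plasmid with EcoRI, gel-purify and religate the backbone, and confirm the junction by sequencing. While I'm cloning, I'll put SV40-driven resistance cassettes into the MluI sites, neomycin for one vector and hygromycin for its partner.

After packaging and transduction, the cells get four to seven days of G418 at 200 µg/mL and hygromycin at 150 µg/mL, or whatever doses our kill curves call for. Then I need three to four days of counts against parental cells, since viral dose or selection might be behind the slowdown rather than the fusion. A lag would send me back to those two and to the remaining reporters. Matching counts mean I can book the sorter.

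At the sorter, my instinct would be to grab the cells with the most Cdt1 and SLBP. Those are the wrong ones. They have the low Ki67 and high p21 associated with quiescence or senescence, they get going much later than G1 cells, and some don't move for days. In my data they would form a lingering G1-like fraction in both media, and I would have no individual tracks to show that they had been stalled from the outset.

So I'll split the culture at least 48 hours beforehand, gate out the double-bright corner, and seed every well from the population that is low for Geminin and Cdt1 and intermediate for SLBP.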